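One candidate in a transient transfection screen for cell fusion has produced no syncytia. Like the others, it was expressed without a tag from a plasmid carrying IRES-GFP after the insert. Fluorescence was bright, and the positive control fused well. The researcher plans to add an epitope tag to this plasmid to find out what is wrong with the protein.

**1. Has the protein been shown to be inactive?**

No. A downstream IRES-GFP can conceal weak fusion activity even in bright green cells.

**2. What should come before tagging?**

Express the untagged coding sequence with no reporter on its transcript, and judge activity from that plasmid. Adding a tag leaves the cassette in place and may itself impair fusion.

**3. How can the researcher tell whether the vector mattered?**

Score both plasmids side by side at matched times, since nobody knows how common this problem is. Repeatable fusion only without the cassette means the original negative was false.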